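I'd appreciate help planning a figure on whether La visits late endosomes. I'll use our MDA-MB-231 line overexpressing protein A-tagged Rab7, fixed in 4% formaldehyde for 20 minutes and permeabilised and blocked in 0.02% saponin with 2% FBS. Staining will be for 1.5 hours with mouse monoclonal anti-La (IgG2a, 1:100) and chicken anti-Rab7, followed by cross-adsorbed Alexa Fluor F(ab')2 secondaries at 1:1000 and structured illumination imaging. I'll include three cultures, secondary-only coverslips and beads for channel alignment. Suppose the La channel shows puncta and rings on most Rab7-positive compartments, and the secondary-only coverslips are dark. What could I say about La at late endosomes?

Before assigning that signal to La, consider what else on those compartments could hold the antibody. Ordinary cross-reactivity is possible, but it would have little reason to outline most Rab7 compartments. Your tag has a very good reason. Protein A binds the Fc of mouse IgG2a strongly, and Rab7 displays it on the cytosolic face of late endosomes, which saponin makes accessible. Twenty minutes in formaldehyde can't be relied on to inactivate it.

The amounts favour capture. A 1:100 dilution gives roughly 2 to 10 μg/ml of antibody, or 15 to 70 nM, comparable to or above a dissociation constant in the nanomolar to tens of nanomolar range. Ninety minutes is ample for substantial binding. Your block offers little competition, because fetal serum is poor in IgG and 2% supplies only a few micrograms per millilitre, much of which binds protein A weakly. Meanwhile, overexpression could put hundreds to thousands of tags on each endosome, whereas La is mostly nuclear. Even partial occupancy could outshine a real endosomal pool.

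The dark secondary-only coverslips wouldn't reassure me. F(ab')2 fragments lack Fc, so those coverslips omit the very reagent the tag would capture. Chicken IgY doesn't bind protein A either, so the Rab7 channel should be faithful, and the beads would simply confirm that the overlap is well aligned.

You therefore couldn't say that La is at late endosomes from these images. The likeliest explanation for the rings and puncta is anti-La bound to protein A-Rab7, which would appear whether or not La was there. Stain the tagged line with an irrelevant mouse IgG2a at the same concentration, which I expect to reproduce the pattern. For the figure, use parental cells with endogenous Rab7, or a tag that doesn't bind IgG, and confirm that any endosomal signal falls after La knockdown.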